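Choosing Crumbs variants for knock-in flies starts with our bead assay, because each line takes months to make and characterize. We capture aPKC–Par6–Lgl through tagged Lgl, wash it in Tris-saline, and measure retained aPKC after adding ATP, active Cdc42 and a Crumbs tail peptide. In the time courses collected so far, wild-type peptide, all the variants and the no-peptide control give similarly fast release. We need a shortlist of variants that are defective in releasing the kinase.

Repeat the assay on ADP-loaded complex before choosing any variant. Washing can remove the ADP left by catalysis, so ATP skips the slow exchange that the regulators appear to control. An inactive peptide can then score as well as wild type.

1. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, because magnesium supports nucleotide binding.
2. Load half with 10 µM ADP, keeping half unloaded for comparison. Extend loading until ATP-only release falls no further. This step matters most, because it lowers the background that hides defective variants.
3. Omit any later nucleotide-free wash, which could undo the loading.
4. Set up buffer, 100 µM ATP, regulators, and ATP plus regulators. Use 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM of the peptide under test. Keep the ADP-to-ATP ratio identical in loaded tubes, since competition could otherwise mimic a defect.
5. Test Cdc42 and peptide separately to identify their contributions. Replace ATP with AMP-PNP in one control, where little release is expected because binding alone is insufficient.
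6. Sample over 15 minutes at 16 °C, starting at zero. Warmer, longer reactions can allow substantial release without ATP.
7. Normalize aPKC to bead-bound Lgl and to time zero to correct for bead recovery. Fit F(t) = P + (1 − P)exp(−kt), which separates the release rate constant k from the resistant fraction P. For unloaded beads given ATP, 1 − P roughly estimates the empty kinase.
8. Confirm that loading suppresses ATP-only release and that wild-type regulators restore it. Then shortlist variants that reproducibly fail to restore it. If loading has no effect, examine missing partners, membranes or phosphatases first.
9. Describe hits as defective in ATP-dependent disassembly of the ADP-loaded complex. The evidence for exchange is indirect and the cellular nucleotide state is unmeasured, so measure ADP dissociation before claiming an exchange defect.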